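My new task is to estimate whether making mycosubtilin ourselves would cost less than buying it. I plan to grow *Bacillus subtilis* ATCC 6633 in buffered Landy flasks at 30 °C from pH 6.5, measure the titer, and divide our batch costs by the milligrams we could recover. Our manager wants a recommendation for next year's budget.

My cost per milligram will hinge on the buffer. I would ordinarily choose MES for its pKa, but at 100 mM it gives these cultures only about a sixth of the mycosubtilin that 100 mM MOPS does. With similar batch costs and recovery, our product would look roughly six times dearer than necessary. Tighter pH control wouldn't cure that, as the reagent still inhibits at steady pH. I will omit MES, use 20.9 g/L MOPS free acid, start at pH 6.5, and base the budget on the titer from those flasks.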